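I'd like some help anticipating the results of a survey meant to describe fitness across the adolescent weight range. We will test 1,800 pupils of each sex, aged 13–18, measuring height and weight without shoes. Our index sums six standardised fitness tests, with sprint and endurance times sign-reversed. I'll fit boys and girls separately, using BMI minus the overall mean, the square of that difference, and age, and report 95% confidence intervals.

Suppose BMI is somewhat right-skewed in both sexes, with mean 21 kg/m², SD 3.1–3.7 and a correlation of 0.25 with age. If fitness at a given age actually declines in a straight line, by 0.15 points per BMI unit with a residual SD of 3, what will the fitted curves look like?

A wrong answer here would be a convincing bend, suggesting an optimal BMI, despite careful measurement. Working backwards, one possible source is the skew, which correlates centred BMI with its square and gives the heaviest pupils extra leverage. However, the model contains the true straight line, so this correlation reduces precision without biasing either coefficient. A chance significant bend remains about 5% likely per sex.

Another source is age, since older pupils tend to be heavier and fitter. Linear age effects are already adjusted for. An unmodelled pubertal plateau could leak into the squared term, but with a correlation of only 0.25, that leakage should be small.

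At a fixed age, both curves should therefore be nearly straight and descending, losing about 1.5 points between BMI 17 and 27. The slope at the mean should be near −0.15, with a rough 95% margin of ±0.05. The squared coefficient should be near zero, with a rough margin of ±0.01, and its interval will usually include zero. Confidence bands will be narrow around BMI 21 and flare at the extremes, especially in the sparse upper tail, where a slight bend in either direction would be unremarkable.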